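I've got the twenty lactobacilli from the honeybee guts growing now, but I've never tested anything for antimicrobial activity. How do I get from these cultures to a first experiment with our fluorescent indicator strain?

Start by testing cell-free supernatants in one 96-well plate. Grow the isolates for 24 to 48 hours in MRS (bee strains often prefer 2% added fructose), spin, adjust the supernatants with NaOH to your assay buffer's pH, usually 6.2 to 6.5, and pass them through low-binding 0.2 µm filters. Matching pH matters most, because lactic acid can overwhelm the buffer, kill the indicator and distort its fluorescence, either mimicking or hiding activity.

I'm assuming your indicator carries pHluorin, which reports membrane damage. Wash an overnight culture, resuspend it in buffer to an OD600 of 3, and mix 100 µL with 100 µL of supernatant in a black plate, in triplicate. Include pH-matched MRS as the negative control, the same with 10 µg/mL pure nisin as the positive, and each supernatant without cells, since MRS fluoresces.

After 30 minutes, read emission at 520 nm with excitation at 400, 440 and 480 nm. Subtract the blanks and check that each well's 440 reading lies below the mean of the other two. If not, acid may have erased pHluorin's two excitation peaks, so recheck the pH and retest. In wells that pass, look for 400/480 ratios that fall toward the nisin value. If your strain carries ordinary GFP instead, dilute it 1:100 in broth with 25% supernatant and follow growth overnight.

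Repeat hits from fresh cultures, treating portions with proteinase K or catalase, where lost activity suggests a peptide or peroxide, respectively. Before giving up on negatives, overlay their colonies with soft agar containing the indicator, since some strains only produce on plates.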